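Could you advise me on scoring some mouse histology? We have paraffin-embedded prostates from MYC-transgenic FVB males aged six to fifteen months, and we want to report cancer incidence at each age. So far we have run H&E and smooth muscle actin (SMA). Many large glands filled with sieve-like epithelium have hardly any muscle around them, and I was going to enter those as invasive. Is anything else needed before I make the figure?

Please stain neighboring sections for p63 or keratin 5 before entering those glands. In this model, cribriform prostatic intraepithelial neoplasia (PIN) often sheds nearly all its muscle while it is still pre-invasive and still has basal cells. Your present rule would inflate incidence.

Check that benign glands stain, then examine every border where SMA is missing. A sieve-like gland with some basal cells and no extension into stroma remains cribriform PIN. Small nests pushing out of it through a muscle gap are apparent microinvasion, and you should record their basal status. Expect their nuclei to look milder than those of ordinary PIN, so do not dismiss them for having modest nucleoli. Reserve unequivocal carcinoma for glands that both infiltrate stroma or fat and lack basal cells entirely, verified at a second level.

Plot microinvasion and carcinoma separately, and label your current counts as suspected invasion. There is no established figure for how much SMA alone overcalls, so read a few cases with and without the new stain and settle your rules first.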